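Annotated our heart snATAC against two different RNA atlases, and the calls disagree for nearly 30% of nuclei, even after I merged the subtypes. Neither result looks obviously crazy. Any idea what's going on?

Most likely the transfer is uncertain for a subset of nuclei, and each atlas tips them differently. Gene activity is a weak proxy for expression, and transfer assigns a label regardless. The other main suspects are atlas differences, especially whole cells versus nuclei, and doublets or ambient cardiomyocyte DNA.

Cross-tabulate the calls, then plot the disagreements on your ATAC-only embedding alongside depth and prediction score. Scattered, low-scoring disagreements indicate noise, so assign labels by cluster majority. Whole clusters switching, such as pericytes to smooth muscle, suggest different definitions or a missing type. Favour the single-nucleus atlas matching your chamber, age and disease state, since whole-cell preparations lose most adult cardiomyocytes. Swaps between unrelated lineages suggest doublets if counts are high, or background if counts and TSS enrichment are low, and those nuclei should be filtered.

Settle disputed clusters with pooled coverage at TNNT2 and MYH6/MYH7 for cardiomyocytes, DCN and PDGFRA for fibroblasts, CDH5 for endothelium, KCNJ8 for pericytes, MYH11 for smooth muscle and PTPRC for immune cells.

A useful control is to transfer from two random halves of one atlas. If those disagree nearly as much, the method is the problem, and I'd use manual cluster labels or a public heart multiome bridge.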